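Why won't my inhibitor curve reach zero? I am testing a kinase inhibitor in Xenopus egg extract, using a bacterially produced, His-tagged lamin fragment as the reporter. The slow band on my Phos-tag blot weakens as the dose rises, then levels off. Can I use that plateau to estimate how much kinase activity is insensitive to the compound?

You need a baseline for that. Your reporter may have left the bacteria already phosphorylated, producing a plateau even with complete inhibition. This is sparsely documented, so check directly by running untreated and phosphatase-treated reporter on Phos-tag and standard gels. If phosphatase weakens a band unique to Phos-tag, treat the whole preparation with untagged phosphatase and recover the reporter on nickel resin. Skip stripping if your kinase depends on prior phosphorylation. At every dose, subtract the time-zero value of slow/(slow + fast) from its final value. Only that gain reflects net phosphorylation by the extract.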